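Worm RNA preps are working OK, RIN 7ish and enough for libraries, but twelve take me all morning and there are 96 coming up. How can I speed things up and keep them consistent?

I'd separate harvesting from extraction and switch to bead beating with a 96-well column kit such as Direct-zol-96. Expect about half a day for the plate.

- Wash similar numbers of worms quickly, add 500 µL TRIzol per pellet of up to 50 µL, and freeze at −80 °C.
- Beat with 0.5 mm zirconia beads in screw-cap tubes for two 45-second bursts, icing between. Check that no carcasses remain, since slow lysis may be limiting your RIN. If you predigest in detergent and proteinase K, drop that step, as it can degrade RNA without improving yield.
- Spin, mix the supernatant with equal ethanol, and load by multichannel in the hood. Include on-column DNase.

Without a bead mill, use five freeze-thaw cycles with vortexing. Without a plate centrifuge, use magnetic beads or four batches of 24 columns. Trial eight spare samples first, and spread conditions evenly across batches.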